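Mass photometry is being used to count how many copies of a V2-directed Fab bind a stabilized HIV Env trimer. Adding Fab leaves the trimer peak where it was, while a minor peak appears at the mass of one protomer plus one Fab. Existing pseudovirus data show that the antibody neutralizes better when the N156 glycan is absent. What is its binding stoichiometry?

A peak shifts only if the epitope is accessible. Closed trimers bury some V2 surfaces against neighboring protomers, whereas stray protomers expose them, so this pattern can arise without Fab-driven dissociation. N156 steadies the apex, and better neutralization without it suggests a need for occluded-open Env, whose protomers rotate outward but remain assembled.

It follows that you should repeat the measurement with an otherwise stabilized N156Q trimer. Some N156 mutants bind PGT145 poorly and form more non-native particles, so test binding before PGT145 purification and verify intact trimers by EM before adding Fab. Then divide any mass shift by the Fab mass.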